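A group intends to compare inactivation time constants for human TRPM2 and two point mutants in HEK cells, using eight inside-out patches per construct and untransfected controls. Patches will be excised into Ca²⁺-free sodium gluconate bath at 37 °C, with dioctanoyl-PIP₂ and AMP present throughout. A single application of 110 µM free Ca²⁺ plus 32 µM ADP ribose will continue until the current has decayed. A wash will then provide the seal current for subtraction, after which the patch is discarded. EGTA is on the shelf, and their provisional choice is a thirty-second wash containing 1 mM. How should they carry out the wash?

The wash has one job, which is to close any remaining TRPM2 channels so that the current left over can be treated as seal current. Opening requires both ADP ribose and Ca²⁺, so removing both should achieve this. At near-neutral pH, 1 mM EGTA is in large excess over carried-over or contaminating calcium, and the exposed cytoplasmic face of an inside-out patch exchanges quickly under direct perfusion.

Is thirty seconds enough? Closure after agonist removal should take seconds or less at 37 °C. A mutant might close more slowly, but most of the current will already have decayed, and calcium withdrawal does not depend on the nucleotide unbinding. EGTA binds calcium more slowly than BAPTA, but that difference is irrelevant on this timescale.

Could the chelator damage something needed later? Prolonged exposure to divalent-free solution can weaken seals, and calcium removal could affect the channel's subsequent behaviour. Yet each patch receives one application and is then discarded, so recovery and a second response do not matter. The decay has been recorded before the wash begins. A seal that fails during the wash would show as a jump or growing noise, and keeping the wash short limits that risk.

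Might the wash current differ from the background during activation? It could, if calcium changes the leak slightly or opens endogenous channels. Gluconate suppresses chloride currents, and the untransfected patches will reveal any appreciable calcium-activated cation current. A small constant difference would also shift the plateau of an exponential fit with an offset without changing its time constant. A longer or stronger wash would do nothing to improve this.

Nor is there reason to alter the other ingredients. Keeping PIP₂, AMP, sodium gluconate and temperature constant makes the wash a close match to the recording conditions.

They should keep their provisional choice, perfusing for thirty seconds with the same bath containing 1 mM EGTA at the same pH, without added Ca²⁺ or ADP ribose, and subtracting the steady current at the end.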